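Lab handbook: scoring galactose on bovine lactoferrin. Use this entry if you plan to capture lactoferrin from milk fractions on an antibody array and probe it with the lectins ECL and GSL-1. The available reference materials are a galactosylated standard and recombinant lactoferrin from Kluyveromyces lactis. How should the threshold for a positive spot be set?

1. Test the yeast reference before calling it negative. These lectins can bind a Pichia-made human protein whose detected N-glycans are all high-mannose. Labs' results differ, so for lactoferrin this is a risk to check.
2. With each lectin, run reference, standard and buffer in triplicate at two or three working inputs, because binding can depend on input.
3. Confirm equal capture by antibody, since poor capture mimics a negative.
4. Set the threshold from the reference only if it stays at background while the standard binds. Otherwise validate a replacement, because an inflated threshold hides positives.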